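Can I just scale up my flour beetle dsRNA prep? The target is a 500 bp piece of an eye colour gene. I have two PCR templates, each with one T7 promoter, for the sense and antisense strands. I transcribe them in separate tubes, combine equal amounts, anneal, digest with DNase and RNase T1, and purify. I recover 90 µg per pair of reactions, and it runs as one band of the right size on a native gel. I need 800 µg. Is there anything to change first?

Yes, you can scale it up as it stands. Templates deserve a redesign when two T7 promoters face each other across the same DNA in one in vitro reaction. That layout loses much of its potential yield, probably through interference between opposing polymerases, and outward-facing promoters with separate target copies do better.

Each of your templates has one promoter and is transcribed in its own tube. No polymerase can meet another coming the other way, so that redesign has nothing to fix. Your gel also gives no reason to add terminators to reduce multimers.

Dividing 800 by 90 gives just under nine pairs of reactions, so set up ten for some margin. Keep the template concentration and incubation time the same, combine the strands in equimolar amounts, and anneal and digest as before. Use enough columns to stay within their binding capacity.

After purification, calculate micrograms as A260 × 46.5 × dilution factor × volume in mL. Run a little of the pooled batch on a native gel to confirm that it is still full length.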